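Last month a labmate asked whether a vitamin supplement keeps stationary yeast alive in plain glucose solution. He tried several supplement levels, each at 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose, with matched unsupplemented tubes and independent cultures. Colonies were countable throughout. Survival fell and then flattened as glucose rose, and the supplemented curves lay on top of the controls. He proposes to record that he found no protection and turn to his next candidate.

His reading is sound. A negative rescue result is doubtful when it comes only from a glucose dose far beyond the start of the killing plateau. The customary 2%, or 110 mM, is about ten times what full killing typically takes, and a nutrient can appear useless there despite protecting strongly at the lower dose.

Here, though, the supplement was present across the whole glucose series, including the point where survival first flattened. Protection confined to low glucose would have separated the curves in that region. The countable colonies also show that the flattening was not simply the floor of the plating assay. Excess sugar therefore cannot explain his result.

He should finish with the ordinary analysis. For each tube, he divides the final viable count by the initial one, then takes log10 of the ratio of supplemented to unsupplemented survival at the same glucose level. Confidence intervals will show how large a benefit might have escaped notice. He can report no detectable protection for this strain over the tested ranges and start on the next candidate.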